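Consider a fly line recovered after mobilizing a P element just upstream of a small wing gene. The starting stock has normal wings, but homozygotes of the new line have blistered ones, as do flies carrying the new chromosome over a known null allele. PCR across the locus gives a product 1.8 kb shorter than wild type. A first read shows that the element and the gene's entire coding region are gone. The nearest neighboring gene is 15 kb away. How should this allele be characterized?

The procedure follows from how the chromosome was made. Transposase cuts out the element, and the cell repairs the break. Repair may restore the original sequence, leave part of the element or remove flanking DNA. Excision lines can also carry an indel of a few bases 1–2 kb away, although how often is unknown.

It follows that an intact insertion site cannot clear the gene. When a line has a phenotype and no obvious lesion, you must sequence the whole gene and several kilobases around the site against the parental chromosome.

That argument depends on the phenotype being unexplained. Here the coding region is missing, so the protein cannot be made, and the chromosome fails to complement a known null. A further small indel could not make this allele any more null.

Ordinary breakpoint analysis is therefore appropriate. Sequence the shortened product on both strands, align it with the parental sequence, and record both endpoints and any bases added at the junction. Then confirm that a wild-type transgene rescues the blistering, and report a deletion null.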